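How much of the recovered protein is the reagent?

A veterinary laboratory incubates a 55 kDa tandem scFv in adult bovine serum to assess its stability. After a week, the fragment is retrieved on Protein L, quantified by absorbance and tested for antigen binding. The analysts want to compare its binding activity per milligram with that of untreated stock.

Start from a mass balance. Each protein's eluted mass equals its input multiplied by the fraction retained. Serum IgG is so plentiful that even slight retention by nominally nonbinding Protein L can matter. Albumin can ride on the product, and bovine kappa chains can also appear. Therefore:

Total protein ≈ fragment + IgG + albumin + kappa chains.

Dividing activity by that total would make contamination look like instability. Each extra term needs a property that distinguishes it.

IgG has an Fc and the fragment does not, so pass the neutralized eluate over Protein G and retain the flow-through. By ELISA, removal equals 1 − (IgG mass after / IgG mass before). Verify fragment recovery too.

Albumin complexes are larger than monomer, so run Superdex 200, exclude early fractions and blot for albumin.

The kappa species, near 50 kDa, coelutes with monomer. Look for it on silver-stained nonreducing 8% gels, confirming that it falls to about 25 kDa when reduced.

Calculate activity from the cleanest fractions. Carryover is poorly characterized in this setting, so also process serum without fragment.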